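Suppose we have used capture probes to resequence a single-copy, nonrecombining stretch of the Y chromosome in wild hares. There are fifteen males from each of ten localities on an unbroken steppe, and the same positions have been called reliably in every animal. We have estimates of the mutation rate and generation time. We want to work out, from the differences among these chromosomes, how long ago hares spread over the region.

Two chromosomes whose ancestor lived t generations ago are separated by 2t generations of mutation. With L callable bases and rate μ per base per generation, they differ at about 2μLt positions.

Trace two neighbours backwards. Either their lineages meet recently and locally, giving a peak near zero, or they wander apart until the shrinking range forces them together around the expansion's start, T generations ago. That gives a peak near τ = 2μLT. The single spatial expansion model contains only these possibilities.

Now let the founders come from an earlier expansion. Pairs that fail to meet among those founders continue back to the older event, making another nonzero peak. Chance sets the peaks' relative heights at each locality. Having only one τ, the fit tends to follow the dominant peak and may still pass. One history thus yields conflicting dates, and the procedure follows.

1. Fit each polymorphic locality having at least ten sequences, and overlay the curves to expose neglected peaks.

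2. Recover locally lost peaks by pooling across the barrier-free range. Since structure adds peaks too, verify them within localities.

3. Accept τ with its bootstrap interval for one consistent, well-fitted peak. Never average across two peaks or two groups of τ.

4. Simulate both histories spatially, modifying SPLATCHE if necessary. For two expansions, fill a grid and move about 50 founders to an empty one. Begin at 50 × 50 demes, capacity 50, migration 0.1 and growth 0.2, then adapt to male hares, the observed peak times and our sampling.

5. Judge the data against the mean, 95% envelope and individual runs of 1,000 replicates. Neutrality tests need not be significant.

6. Invert the first relation for each supported peak: years = mode × g/(2μL), for generation time g. Report ranges over localities and rates.

Reunited old lineages can also produce two peaks, and empirical support is limited to one species' mitochondrial locus. Keep both dates provisional while mapping haplotype clusters and checking autosomal markers.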